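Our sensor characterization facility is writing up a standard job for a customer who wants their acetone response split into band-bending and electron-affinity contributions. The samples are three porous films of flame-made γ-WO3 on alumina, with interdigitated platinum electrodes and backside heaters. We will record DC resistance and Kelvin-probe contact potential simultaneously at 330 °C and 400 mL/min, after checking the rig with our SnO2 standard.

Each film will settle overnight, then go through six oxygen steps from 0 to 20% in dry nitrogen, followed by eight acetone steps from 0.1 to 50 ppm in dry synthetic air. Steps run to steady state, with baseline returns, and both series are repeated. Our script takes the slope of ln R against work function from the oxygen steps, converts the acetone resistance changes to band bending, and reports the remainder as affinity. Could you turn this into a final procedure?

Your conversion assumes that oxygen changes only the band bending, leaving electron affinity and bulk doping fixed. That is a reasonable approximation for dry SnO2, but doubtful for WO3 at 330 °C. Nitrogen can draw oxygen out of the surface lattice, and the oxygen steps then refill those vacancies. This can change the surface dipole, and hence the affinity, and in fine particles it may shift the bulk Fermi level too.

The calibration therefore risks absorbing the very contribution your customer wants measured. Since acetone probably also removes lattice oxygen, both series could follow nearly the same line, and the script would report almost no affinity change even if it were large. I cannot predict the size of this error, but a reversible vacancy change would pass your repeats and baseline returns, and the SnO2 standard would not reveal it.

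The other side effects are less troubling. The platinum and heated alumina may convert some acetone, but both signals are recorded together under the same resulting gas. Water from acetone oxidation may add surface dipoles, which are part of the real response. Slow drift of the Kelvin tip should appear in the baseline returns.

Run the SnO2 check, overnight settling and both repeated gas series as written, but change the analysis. A script will return a slope from any six points, so first ask whether these points define a line at all. Resistance follows band bending, while work function also follows surface dipoles. If the two contributions depend differently on oxygen pressure, the plot could curve or even double back, and its fitted slope would mean nothing. That is only a possibility for your films, but the planned data can test it.

For each film, plot resistance and work function separately against oxygen concentration. Accept the calibration only if both rise reversibly and ln R is linear in work function across the series, without selecting points. Where it passes, report the split as conditional on constant doping and on oxygen leaving affinity unchanged, since a proportional dipole change could hide within a straight line. Where it fails, show the oxygen data unfitted, fit the acetone series separately as a description of the response, and tell the customer that these measurements do not fix a unique split.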